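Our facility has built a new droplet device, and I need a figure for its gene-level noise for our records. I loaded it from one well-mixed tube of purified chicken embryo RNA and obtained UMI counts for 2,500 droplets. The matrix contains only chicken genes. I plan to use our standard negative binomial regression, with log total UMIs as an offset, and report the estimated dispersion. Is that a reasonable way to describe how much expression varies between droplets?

Yes, go ahead with the regression. Such estimates exaggerate technical noise when they come from real cells, whose biology enters the fit, from ERCC spike-ins, which can fluctuate more than endogenous genes, or from counts uncorrected for depth. In those circumstances I would calculate a Poisson baseline from endogenous totals. Your droplets all sampled one RNA solution, so there are no cell differences to absorb, and your model already handles depth. Whatever dispersion remains belongs to the measurement.

Give each gene an intercept, retain the offset, and estimate φ in variance = μ + φμ², where μ is the expected count. Report a shared φ with an interval from resampling droplets. Examine abundant genes separately, because sparse ones say little about dispersion.

A value around 0.01 or lower would be unsurprising, and an estimate at zero does not mean the fit failed. Findings elsewhere are mixed, though, so compare your residuals with Poisson simulations to see how your device behaves. Note in your records that the figure excludes variation in cell lysis.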